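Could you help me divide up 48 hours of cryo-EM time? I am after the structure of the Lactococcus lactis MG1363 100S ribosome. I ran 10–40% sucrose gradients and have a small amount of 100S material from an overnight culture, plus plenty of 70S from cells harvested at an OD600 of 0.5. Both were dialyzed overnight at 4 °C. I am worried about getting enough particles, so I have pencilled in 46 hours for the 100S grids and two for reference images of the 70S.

The usual plan treats 70S as a monomer reference, which could waste a rich supply of dimers. Your strain's long hibernation promoting factor has two ribosome-binding domains per dimer, probably letting monomers pair after fractionation.

Screen both samples before dividing the time, since support for this comes from a single protocol. Count dimers (D) and monomers (M), and compare 2D/(2D+M). If pairs joined 30S to 30S abound in the 70S sample, collect heavily there too. Classify all dimers together with source labels, and pool them if the sources mix.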